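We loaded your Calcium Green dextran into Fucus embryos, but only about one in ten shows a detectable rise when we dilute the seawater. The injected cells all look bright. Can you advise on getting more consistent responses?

Bright cells may be overloaded, which buffers calcium rises, so I would start there.

1. Inject a half to a quarter as much dye. Allow one to two hours' recovery and use embryos whose rhizoids keep growing.
2. Make the shock abrupt, switching to 50% seawater within a few seconds. Try 25% if needed, keeping calcium near 10 mM.
3. Measure the rhizoid tip separately at five or more frames per second, without saturating the detector, as rises can be brief and local.
4. Use embryos of the same age, since sensitivity can vary with stage.

Co-injecting Texas Red dextran lets you correct for swelling, which dilutes the dye and can mask a rise. If responses remain rare, check that an aliquot is much brighter in calcium than in EGTA.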